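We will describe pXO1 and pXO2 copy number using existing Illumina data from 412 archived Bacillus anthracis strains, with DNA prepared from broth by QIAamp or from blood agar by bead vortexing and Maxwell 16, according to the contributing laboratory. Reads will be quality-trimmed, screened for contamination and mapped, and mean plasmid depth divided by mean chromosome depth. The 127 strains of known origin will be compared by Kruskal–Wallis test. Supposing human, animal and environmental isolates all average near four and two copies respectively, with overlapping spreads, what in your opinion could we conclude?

Your ratio measures the DNA that reached the sequencer, so I would first consider whether the two preparations recover plasmid and chromosome differently. They could, and broth versus agar growth travels with the extraction method. However, both are total-DNA methods, and plasmids of roughly 182 and 95 kb will largely shear and purify like chromosome. Any bias is probably modest. To hide a real source difference, it would also have to track source and offset that difference almost exactly for both plasmids, which is unlikely. Comparing the protocols within your existing data will show its size.

The other limit is that these strains were regrown after archiving, so the ratios describe their behaviour in culture, which need not match that in a host or soil.

You could reasonably conclude that cultured strains carry about four pXO1 and two pXO2 copies per chromosome, with variation between strains and no evident association with isolation source among the 127 of known origin. Give the between-source differences with confidence intervals, since a nonsignificant Kruskal–Wallis test does not exclude small effects, and report plasmid-negative strains separately.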